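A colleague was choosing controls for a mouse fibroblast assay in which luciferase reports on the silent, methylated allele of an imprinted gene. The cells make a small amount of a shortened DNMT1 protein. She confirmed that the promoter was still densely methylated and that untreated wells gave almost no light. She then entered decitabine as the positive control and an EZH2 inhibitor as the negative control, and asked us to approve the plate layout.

The usual practice is to treat a methylated, quiet promoter as securely silenced, but neither observation shows that in a DNMT1 hypomorph. Scarce, truncated DNMT1 can preserve methylation while probably failing to recruit EZH2 and HDAC1/2 properly. Her negative control could therefore raise the signal tenfold or more with methylation unchanged.

She should use vehicle as the negative control and calibrate before fixing the layout. That means separate 72-hour dose series of DNMT1, EZH2 and class I HDAC inhibitors in mutant and parental fibroblasts, including 1 µM tazemetostat and 300 nM mocetinostat. Each reading is divided by the vehicle reading from the same line, and any induction is followed by bisulfite sequencing of the promoter. A rise with unchanged methylation points to chromatin-mediated derepression, which she can check with promoter ChIP and qPCR of other methylated genes.

This behavior is known from one truncated allele in human colorectal cells, and the recruitment explanation is unproven. Her calibration will show whether it carries over to a mouse imprinted locus.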